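If nine clones in ten carry the same sequence, must it be the plant's main transcript? It needn't be. Duplicated first exons can produce two transcripts that amplify unequally, probably owing to their different leaders. Change the forward primer and the majority can reverse, whereas repeating the original PCR only repeats the bias.

Or take a bacterial genome assembled from short, unpaired reads. It can reach almost full length while lacking dozens of transfer RNA genes, whose repeated arrays are too long for a read to span. Extra coverage doesn't help. In each case, some sequences are handicapped before anyone starts counting.

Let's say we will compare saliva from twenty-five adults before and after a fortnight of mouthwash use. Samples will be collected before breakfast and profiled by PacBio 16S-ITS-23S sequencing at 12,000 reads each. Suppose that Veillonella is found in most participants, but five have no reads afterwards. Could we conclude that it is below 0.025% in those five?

That figure, three divided by the read count, treats the reads as a fair draw from the original mixture. Yet Veillonella might be handicapped like the underamplified transcript, or discarded in processing like the repeated genes. We would credit the mouthwash with removing it, and every remaining genus would seem to gain.

We can't draw that conclusion. A genus making up 10% or more can be wholly absent from a 16S-ITS-23S profile, although the same workflow finds it in other samples. Neither our depth nor our positive participants bound those zeros. The evidence is thin and varies by lab, so test your own workflow.

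Because either amplification or assignment could be responsible, cover both. Classify reads before filtering and denoising, and examine related genera. Then sequence the same five extracts with short-read 16S primers, alongside known positives and blanks. Without that confirmation, report non-detection and the read count, with no percentage.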